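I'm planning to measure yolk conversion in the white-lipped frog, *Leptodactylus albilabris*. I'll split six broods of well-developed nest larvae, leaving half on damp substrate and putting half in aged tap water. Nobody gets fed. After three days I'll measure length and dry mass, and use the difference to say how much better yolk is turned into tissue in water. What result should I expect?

The aquatic larvae may well end up larger, but that would not establish better yolk conversion. In the related *L. fragilis*, unfed larvae moved at about 12 days old have no visible yolk, guts full of brown material and signs of feces after two days in apparently clean water. Their smaller siblings on land remain packed with yolk. Faster yolk use probably helps them grow. They also probably swallow something, and any nourishment from it would inflate their apparent efficiency. For your species, this is a risk to check.

1. Photograph both groups from below at the split and at matched ages, say 12, 24, 48 and 72 hours. Score yolk and other gut contents separately, and note whether a size gap comes before any new material. This matters most, because size cannot reveal what a larva lives on.
2. At each age, dry and weigh yolk and remaining tissue separately from a subsample. Efficiency is tissue dry mass gained divided by yolk dry mass lost. Drying removes the contribution of water uptake.
3. If material appears, examine gut smears from both groups under a compound microscope. Algae, fibers or grit found only in aquatic larvae show ingestion, though not a growth benefit.
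4. If it is shapeless, repeat with rinsed larvae housed singly in sterile-filtered water. Its disappearance points to an outside source, while persistence could mean their own waste or microbes they carried in.
5. For an outside source, try rinsing and filtering first to maintain fasting, then inspect the guts again.

Attribute any size gap to the whole change of conditions, since crowding, waste buildup and any foam making also differ. Calculate efficiency only from samples taken before anything besides yolk appears in the gut. If unexplained contents are already there, report the sizes and name both yolk use and incidental feeding as possible contributors.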